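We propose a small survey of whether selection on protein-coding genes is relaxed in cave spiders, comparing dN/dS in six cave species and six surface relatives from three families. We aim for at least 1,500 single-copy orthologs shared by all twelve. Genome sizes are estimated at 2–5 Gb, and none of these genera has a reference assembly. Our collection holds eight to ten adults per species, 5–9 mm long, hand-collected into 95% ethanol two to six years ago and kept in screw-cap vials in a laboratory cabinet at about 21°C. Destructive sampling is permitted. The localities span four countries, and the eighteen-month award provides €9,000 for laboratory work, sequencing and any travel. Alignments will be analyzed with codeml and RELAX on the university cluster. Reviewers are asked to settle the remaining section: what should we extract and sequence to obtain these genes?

Transcriptomes are the economical route to coding sequence, but years at 21°C argue for either recollecting or turning to DNA. Recollection fits poorly. At an assumed €1,500 per country, travel takes €6,000, with no assurance of permits or of finding all twelve species.

DNA has probably survived, though perhaps too fragmented for long reads. Twelve genomes averaging 3.5 Gb at 20-fold coverage require 840 Gb, about €6,700 at an assumed €8 per Gb, before libraries. That nearly exhausts the award, and repeats and long introns would still scatter genes across contigs. Gaps also compound: from an assumed 3,000 candidates, retaining 1,500 in all twelve requires about 94% recovery per species if losses are independent. Exon capture reduces the sequencing, but custom baits across three families without close references bring substantial cost and uneven recovery.

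The question is therefore how damaged the RNA must be to become useless. Short-read assembly can work with fragments of roughly 150 to 200 bases, so a 2,000-base transcript can tolerate about ten breaks. Concentrated ethanol should penetrate such small animals quickly and suppress nucleases. Residual water permits slow hydrolysis, but nothing stated establishes that it has gone that far. Breakage would undermine poly(A) selection well before it defeated random priming.

If only a tenth of 15 Gb per species were messenger sequence, it would cover an assumed 30 Mb of expressed transcripts 50-fold. Uneven expression makes that optimistic, although conserved housekeeping genes should fare best. At an assumed €400 per species including library preparation, the total is €4,800.

The proposal should specify total RNA from the prosoma and legs of the existing specimens, sequenced as rRNA-depleted, random-primed libraries. Confidence is moderate, because RNA survival is unmeasured. One of the oldest specimens from each family should therefore be sequenced first, for about €1,200, and judged on ortholog recovery rather than RNA integrity scores. The remaining adults should be frozen now, preserving DNA for exon capture should that pilot fall short.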